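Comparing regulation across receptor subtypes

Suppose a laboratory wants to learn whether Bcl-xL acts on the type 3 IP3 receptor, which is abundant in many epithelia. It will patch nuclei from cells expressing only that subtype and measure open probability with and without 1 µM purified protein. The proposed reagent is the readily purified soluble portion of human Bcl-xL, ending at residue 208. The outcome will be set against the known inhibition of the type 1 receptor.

A hasty reading of unchanged gating would be that Bcl-xL distinguishes between subtypes. Yet this reagent does not detectably inhibit type 1 at 1 µM either. Inhibition at that dose requires the membrane anchor, residues 209–233. The shortened protein is helical and very stable, so folding tests give no warning, and the activity of purified anchorless Bcl-2 does not carry over to it. Whether type 3 shares the requirement has to be tested.

First, express residues 1–233 in E. coli with an N-terminal His6 tag and purify on nickel resin. Keep the shortened form for comparison.

Second, verify the tail by intact mass or isoelectric focusing. Soluble bacterial material is sometimes clipped, and neither the tag nor ordinary SDS-PAGE reveals this. If it is clipped, try inclusion bodies or the nanodisc-inserted fraction of a cell-free reaction. Both supply complete protein, although its activity on the channel is unproven.

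Third, establish membrane activity separately. Add 8–500 nM Bcl-xL to dye-loaded liposomes with 100 nM Bax and 20 nM cBid or Bim, and express release relative to samples without Bcl-xL. Expect about 20 nM full-length protein to halve it.

Fourth, record vehicle and matched doses of both constructs on both subtypes. For type 1, use 200 nM Ca²⁺, 5 mM ATP and 1 µM IP3, with purified anchorless Bcl-2 as the positive control. Inhibition disappears at 10 µM IP3, so confirm that the stimulus is also submaximal for type 3. Include threshold IP3, because reports that Bcl-xL sensitizes these receptors remain unreconciled with inhibition.

Finally, interpret the constructs together. Equal effects permit use of the truncation in those conditions. If neither acts, examine liposome activity, agonist dose and the positive control before claiming selectivity. If only the complete protein acts, test the truncation at higher doses before calling it inactive, and compare the subtypes using full-length Bcl-xL.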